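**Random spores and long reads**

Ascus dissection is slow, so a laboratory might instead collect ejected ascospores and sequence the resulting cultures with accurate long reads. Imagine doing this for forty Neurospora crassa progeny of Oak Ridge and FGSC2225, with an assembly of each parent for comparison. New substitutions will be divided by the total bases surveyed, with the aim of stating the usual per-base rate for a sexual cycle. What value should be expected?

The pooled value would understate the proficient parent's rate by about half, although the progeny would show plenty of repeat-induced point mutation (RIP). Nearly all of that mutation comes from the Oak Ridge side. The FGSC2225 genome gains only about 5 point mutations per cycle even with a proficient partner, whereas proficient genomes average about 135. Yet it supplies roughly half the bases in the denominator. Changing the sequencer or the way spores are collected does not remove this dilution.

Expect each offspring to be a mosaic, with mutation clusters in its Oak Ridge repeats and very few in its FGSC2225 segments. To obtain the rate, partition every offspring genome by ancestry. Confirm RIP for each parent by looking for clustered C-to-T or G-to-A changes in well-covered duplicated regions. Then divide the mutations on each parent's segments by the callable bases inherited from that parent alone.

When the FGSC2225 segments show almost no RIP, present their rate separately and use the Oak Ridge value as the estimate for a proficient genome.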